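A chromatin biologist would naturally assume that wherever the protein MPP8 sits on DNA, its silencing complex, HUSH, sits too. But MPP8 has other partners, and its signal can rise where HUSH is being lost. A stand-in can report more than the thing we named it for.

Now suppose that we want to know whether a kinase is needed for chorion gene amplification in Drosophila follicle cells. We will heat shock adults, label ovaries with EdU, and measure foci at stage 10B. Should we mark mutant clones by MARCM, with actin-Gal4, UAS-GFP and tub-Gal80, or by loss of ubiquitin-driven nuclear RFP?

The first option lets one signal stand for a genotype, so anything else giving that signal joins the count. Green is our MPP8, and loss of Gal80 is our HUSH. Normal cells that turned green would contribute normal foci, making an essential kinase seem merely helpful.

From stage 6, cells that retain Gal80 can indeed turn green, probably because Gal4 overwhelms it, though the evidence is thin. So choose RFP loss. Since damage can also strip nuclear markers from healthy-looking cells, separate ovarioles with needles and pipette only after fixation, using 1000 µl tips. Look for twin spots, the brighter sister clones, and check for false patches in identically handled ovaries that cannot form clones.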